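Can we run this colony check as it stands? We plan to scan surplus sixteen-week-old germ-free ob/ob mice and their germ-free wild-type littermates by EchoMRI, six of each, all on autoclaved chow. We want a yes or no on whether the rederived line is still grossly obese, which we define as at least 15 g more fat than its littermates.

You're taking a whole-body total as one substance, so other contents may pad it out. Rehydration scores suffer similarly when drink minus urine counts stool water as retained, which can reverse a close comparison.

Here the padding comes from the enlarged germ-free caecum, which EchoMRI unpredictably labels as fat. In comparisons of lean germ-free and conventional mice, with only 2–4 g of fat, it can hide the whole effect. Weight corrections and rescans fail there, and blind depot dissection is needed.

To change an answer, though, the error must rival the difference sought. Your readings may well include some caecum, but an organ of roughly 3 g can't manufacture a 15 g gap, even if all of it reads as fat. Run the scans as planned and use them to make your call.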